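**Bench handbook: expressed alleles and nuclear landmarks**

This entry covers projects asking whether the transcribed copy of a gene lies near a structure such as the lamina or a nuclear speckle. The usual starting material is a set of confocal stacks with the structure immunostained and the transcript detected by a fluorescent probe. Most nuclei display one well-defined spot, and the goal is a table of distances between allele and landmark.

1. Label existing measurements "RNA position; allele position undetermined". Even a clean, solitary spot can be RNA that has collected away from its gene. Little is known about which transcripts do this, so check every new transcript and tissue.
2. Hybridize a biotinylated probe to undenatured, structurally preserved cells and develop with tyramide, because the signal must outlast denaturation.
3. Include an RNase-treated slide to confirm that the signal is RNA, and preferably a transcript retained at its locus to show what coincidence looks like.
4. Permeabilize again briefly, denature, and probe the gene's DNA in a contrasting colour. This is the essential step, since it locates the gene independently.
5. Score only nuclei showing both alleles, as a missed allele mimics displacement. Calculate √(Δx² + Δy² + Δz²) between the centres of the spot and the nearest allele.
6. Record the distribution and the fraction within your resolution-based cutoff, about 1 µm for 0.28 µm sections. Separate nuclei with multiple spots, which may reflect biallelic expression or released RNA.
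7. If agreement is consistent, measure from the tagged DNA. If many spots are distant, reject the tag, because proximity no longer identifies their source.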